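When paired pipettes find few connections between rat hippocampal neurons, a hasty reader concludes that the wiring is sparse. Yet optical recording can find many more. The approaching pipettes possibly spill ATP and GTP, which quieten synapses before the test begins.

Likewise, a mutation that enlarges yeast prion aggregates can seem to do nothing when a tagged protein fragment is added to track them. Even at natural levels, the fragment hides the difference, possibly by attracting proteins that break aggregates apart.

In both cases, a seemingly negligible tool alters the living process under study.

**Exercise**

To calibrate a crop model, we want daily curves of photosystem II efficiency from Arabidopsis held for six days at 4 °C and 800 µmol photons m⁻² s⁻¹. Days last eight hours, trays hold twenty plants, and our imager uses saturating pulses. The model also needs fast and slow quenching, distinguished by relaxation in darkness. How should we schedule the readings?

**Solution**

Every plant will be probed repeatedly at the very structure being assessed, so any disturbance will pass for native behaviour. The pulse corresponds to the spilled solution or the fragment, and photosystem II to the synapse or aggregate. Efficiency could read low, making the model overstate the cost of cold.

Although they add few photons, pulses given more often than hourly can substantially inhibit chilled Arabidopsis. The evidence is thin and the mechanism unknown. Start at 60-minute intervals, following each reading with two minutes of darkness and another pulse, since longer darkness reportedly causes stress itself. Keep companion plants measured only before dawn, comparing maximum efficiency (Fv/Fm) daily and operating efficiency once at the end. If the hourly plants lag, lengthen the interval.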